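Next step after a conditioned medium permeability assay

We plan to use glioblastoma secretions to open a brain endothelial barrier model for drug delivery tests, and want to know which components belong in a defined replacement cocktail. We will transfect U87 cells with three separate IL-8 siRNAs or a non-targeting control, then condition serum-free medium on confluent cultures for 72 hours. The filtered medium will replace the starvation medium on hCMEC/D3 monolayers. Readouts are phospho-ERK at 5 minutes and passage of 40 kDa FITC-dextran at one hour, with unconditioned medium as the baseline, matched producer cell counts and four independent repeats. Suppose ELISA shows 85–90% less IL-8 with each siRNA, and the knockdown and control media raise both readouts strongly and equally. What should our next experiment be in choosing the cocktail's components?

An 85 to 90% knockdown tells you what fraction of the IL-8 has gone, but the endothelium responds to the concentration left. U87 cells secrete IL-8 abundantly, and confluent cultures have 72 hours to accumulate it. If your control medium held 100 ng/mL, for example, the knockdown would retain 10 to 15 ng/mL, which is over a nanomolar and within the range that activates its receptors. Since ERK signalling amplifies partial receptor occupancy, both undiluted media could give a maximal response even if IL-8 were the main active ingredient.

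Several other explanations are unlikely. The ELISA rules out failed knockdown, agreement among three siRNAs argues against an off-target effect masking the loss, and matched counts exclude a difference in producer numbers. Changing medium can itself activate ERK, but your unconditioned baseline covers that.

What remains is that either residual IL-8 is enough, or something else, such as VEGF, opens the barrier without it. Your result cannot separate these, so dropping IL-8 and screening for other factors could send you past a useful component. Conditioning for longer or concentrating the medium would probably hide any difference further.

Dilution should expose it. If IL-8 supplies most of the activity, knockdown medium should lose its effect first, and you would need roughly seven to ten times as much to match the control. A smaller shift would suggest a shared contribution, while curves that overlap through their falling portion would argue that IL-8 contributes little. I am confident the present result leaves this open, though I would not bet heavily on either outcome.

I would next run control and knockdown media side by side in threefold dilutions into unconditioned medium, from neat until the response returns to baseline. Let dextran passage decide, since ERK can respond without the barrier opening. At a dilution where the control gives a partial response, include knockdown medium with recombinant IL-8 restored to the control level. If knockdown shifts the curve and restoration rescues it, put IL-8 in the cocktail. If the curves coincide, move on to other components.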